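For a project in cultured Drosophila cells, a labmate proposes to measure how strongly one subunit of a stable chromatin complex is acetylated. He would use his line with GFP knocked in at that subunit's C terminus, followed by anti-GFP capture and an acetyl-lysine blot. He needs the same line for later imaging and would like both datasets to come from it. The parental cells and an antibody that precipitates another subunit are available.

The plan needs one comparison before the fusion can speak for the native subunit. In budding yeast, Shs1 loses much of its acetyl-lysine signal when given C-terminal GFP, or even triple-HA. Whether this fly protein does likewise is unknown. Ordinarily he should just leave it untagged and purify through a partner, but the imaging gives him a reason to find out whether the tag is acceptable.

He should precipitate the complex from parental and knock-in cells with the same partner antibody. Using anti-GFP for one sample would change the recovery route as well as the tag. He should identify each target band against cells depleted of that subunit, then divide its acetyl-lysine signal by its amount on a silver stain. Both forms must run clear of neighboring proteins for those amounts to be usable.

If the ratios agree, he can keep the GFP line for the acetylation assay. If they differ, or the amounts cannot be compared, he should measure acetylation in parental cells through the partner and reserve the fusion for imaging.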